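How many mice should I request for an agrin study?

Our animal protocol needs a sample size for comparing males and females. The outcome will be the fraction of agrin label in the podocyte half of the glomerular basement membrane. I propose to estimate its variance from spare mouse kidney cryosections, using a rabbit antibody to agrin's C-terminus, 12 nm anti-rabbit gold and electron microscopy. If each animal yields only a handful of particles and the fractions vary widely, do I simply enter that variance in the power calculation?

Change the staining before estimating the variance. On mouse kidney cryosections, that primary and gold secondary label the glomerular basement membrane very thinly, even though fluorescence finds agrin easily. Fractions based on a few particles carry large counting errors, so you would be requesting animals to compensate for poor detection.

Block with IgG-free bovine serum albumin, avoiding goat serum. After the primary, wash and add unconjugated goat anti-rabbit IgG as a bridge, initially for two to three hours at your fluorescent secondary's concentration. Wash again, then apply 12 nm anti-goat gold at 1:15 for two hours. This makes both agrin layers visible. There is no established figure for the gain, so collect fresh counts, alongside a no-primary control, instead of scaling up unbridged ones.

Calculate one fraction per mouse and take the standard deviation, s, among mice of the same sex. For a difference d, 80% power and two-sided 5% significance, you need approximately 16s²/d² mice per group. Base your request on the s from bridged sections.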